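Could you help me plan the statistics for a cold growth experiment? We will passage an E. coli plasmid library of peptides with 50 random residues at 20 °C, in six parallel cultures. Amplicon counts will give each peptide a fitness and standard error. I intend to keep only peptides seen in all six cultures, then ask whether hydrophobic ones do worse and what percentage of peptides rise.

Sort your peptides into families before fitting anything. Near-identical relatives can recur in all six cultures, so your filter won't remove them, and one family can supply about a fifth of the retained sequences. Relatives have almost the same hydrophobicity. If their fitness is similar too, an ordinary regression treats one observation as many and can give you a confident slope that rests on a single family.

I would count pairwise residue mismatches, including any in the constant flanks, and apply single-linkage clustering. Try cutoffs from 6 to 29 and pick one where membership holds steady. List the family sizes and see how many hits fall in the biggest ones.

Next, choose the member of each family with the smallest standard error. Your percentage is the share of these representatives that rise significantly, and its interval uses the number of families. Describe it as a rate among detectable families, and give both sequence and family totals.

For hydrophobicity, fit family as a random effect, then confirm the conclusion on the representatives, allowing for some loss of power.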